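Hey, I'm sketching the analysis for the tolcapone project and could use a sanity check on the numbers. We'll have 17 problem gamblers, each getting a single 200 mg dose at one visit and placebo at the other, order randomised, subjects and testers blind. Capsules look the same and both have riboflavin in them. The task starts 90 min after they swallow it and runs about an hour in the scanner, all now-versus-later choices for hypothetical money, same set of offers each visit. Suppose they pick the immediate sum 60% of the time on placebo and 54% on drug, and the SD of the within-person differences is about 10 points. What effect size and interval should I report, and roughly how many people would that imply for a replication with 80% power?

Report a 6-point reduction in immediate choices, with a 95% confidence interval of about 0.9 to 11.1 points, and a paired effect size of dz = 0.60, with an interval of roughly 0.1 to 1.1. A crossover replication would need about 24 completers for 80% power at a two-sided alpha of 0.05, if that effect is the true one.

The standard error is 10 divided by the square root of 17, or 2.43 points. Multiplying by the critical t of 2.12 gives a margin of 5.1 points, and the test gives t(16) = 2.47, p ≈ 0.025. The effect size is just 6 divided by 10. Label it as dz so that readers know you used the SD of the differences.

For expectation to produce that shift, people would have to spot the drug and also believe it should make them wait for money. Tolcapone's most obvious giveaway is yellow urine, which the riboflavin in both capsules masks, and a single 200 mg dose usually has little noticeable subjective effect. With matching capsules and blinded testers too, I'd take the difference as a drug effect.

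For the replication budget, bear in mind how wide the interval is. A true effect of 5 points with the same SD needs about 34 people, and 4 points needs about 52. I'd aim for around 50 completers if you can afford it.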